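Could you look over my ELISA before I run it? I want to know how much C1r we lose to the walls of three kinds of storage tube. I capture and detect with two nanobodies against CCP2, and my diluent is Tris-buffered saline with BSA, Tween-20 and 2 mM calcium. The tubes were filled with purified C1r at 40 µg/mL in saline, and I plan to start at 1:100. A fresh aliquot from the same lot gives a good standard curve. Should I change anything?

Run the samples and fresh standards in your present diluent, calcium included. Make serial dilutions from 1:100, interpolate those within the curve, multiply by the dilution factor and compare the tubes.

CCP2 nanobodies can miss C1r in serum, probably because it is buried with C1q and C1s in the calcium-dependent C1 complex. That situation calls for 5 mM EDTA to release it. Your tubes hold purified C1r without either partner, so C1 cannot assemble. Your samples present the same protein as your working standard, and you can proceed as planned.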